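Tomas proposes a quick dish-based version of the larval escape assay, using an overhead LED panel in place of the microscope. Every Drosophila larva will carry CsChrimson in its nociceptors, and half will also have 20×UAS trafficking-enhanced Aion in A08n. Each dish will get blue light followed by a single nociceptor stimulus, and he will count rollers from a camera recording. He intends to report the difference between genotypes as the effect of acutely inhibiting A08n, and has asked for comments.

Changing the apparatus leaves a problem in the animals. At 20×UAS, enhanced Aion in A08n reduces nociceptive responses before the activating light arrives, so his genotype difference would include a deficit that the blue light never caused. Although just one behavioural readout underlies this warning, he should design around it. Expression from 5×UAS is sufficient for light-induced inhibition. Tomas should use that line, film a nociceptor stimulus in every dish of both genotypes before the blue light, and compare their before-and-after changes with blind scoring.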